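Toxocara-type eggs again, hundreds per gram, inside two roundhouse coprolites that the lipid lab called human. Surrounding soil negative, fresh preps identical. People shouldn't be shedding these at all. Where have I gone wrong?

You probably haven't gone wrong, and my bet is that these are dog coprolites. Toxocara doesn't normally mature in people, while negative soil and repeatable preps make contamination unlikely. The lipid assignment is the weaker link, because even a clear human profile doesn't exclude a dog. Their bile acids overlap with ours, and a dog that eats human faeces might pass enough coprostanol to look human.

The next possibility is that the faeces are human and the eggs are Ascaris that have lost their knobbly coat. Repeat preps would reproduce that resemblance. A distant third is eggs passing straight through someone who swallowed contaminated soil or dog gut, which fits poorly with such counts in two specimens.

Start with your existing slides, measuring 30 or so eggs per specimen and focusing on the shell surface under oil. Toxocara is nearly spherical and finely pitted like a golf ball, at roughly 75 to 90 micrometres for T. canis and 65 to 75 for T. cati. Fertile Ascaris is usually more oval, around 45 to 75 by 35 to 50, and smooth when stripped. Send scaled photographs to a veterinary parasitologist without mentioning the supposed host.

If the pitting is convincing, search the coarse residue for corroded bone and hair swallowed during grooming. Ask the lipid lab which compounds supported their call and whether they had dog references, since "human" sometimes only means that ruminants and pigs were excluded. If the eggs are smooth and Ascaris-sized, revise the identification, but remember that a scavenging dog can pass those too.

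Before calling either specimen human, whichever eggs they hold, shotgun sequence about 200 mg from each core and compare human and dog DNA alongside the gut bacteria, checking each host's reads for ancient damage. A scavenging dog may contain both, so a human-only PCR could mislead you. For now, describe them as probably canid, note the conflicting lipids and leave them out of human diet and health summaries. If the eggs are Toxocara, they would still be good evidence that the household was exposed to toxocariasis.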